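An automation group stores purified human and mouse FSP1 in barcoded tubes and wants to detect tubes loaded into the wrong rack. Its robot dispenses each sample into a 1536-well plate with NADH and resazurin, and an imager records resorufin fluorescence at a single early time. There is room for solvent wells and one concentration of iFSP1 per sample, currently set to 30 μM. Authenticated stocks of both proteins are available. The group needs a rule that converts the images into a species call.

The usual rule would call dark wells human and bright wells mouse. It fails because iFSP1's human specificity describes cells, while purified mouse FSP1 can also be inhibited. At 30 μM, both kinds of well may be dim. A better rule follows from how the signal forms.

While product accumulates linearly and the detector is unsaturated, fluorescence above background is proportional to rate. Confirm this with a time course, then define f = (inhibited signal − blank)/(solvent signal − blank), using enzyme-free blanks with matching additions.

Inhibition follows f = 1/[1 + (c/IC50)^h], where c is the dose and h is the Hill slope. Write H and M for the human and mouse IC50 values, and take h = 1 for planning. The gap between species is then

D = M/(M + c) − H/(H + c).

This gap vanishes at very low doses, where neither enzyme responds, and at very high doses, where both stop. Setting its derivative to zero gives M/(M + c)² = H/(H + c)², so c = √(H × M).

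When NADH consumption is followed with resazurin, H is roughly 0.3 μM and M roughly 13 μM. The best dose is thus near 2 μM, leaving about 15% and 85%. At 30 μM, the fractions shrink to about 1% and 30%, and the gap is less than half as wide.

These constants come from one laboratory and may shift in a miniaturized fluorescence format. The group should therefore titrate both authenticated stocks on the robot from 0.01 to 100 μM, within solubility, at fixed production substrate concentrations. It should fit IC50 and h for each, then program the geometric mean as its single dose.

Independent runs carrying both stocks supply the two acceptance ranges, which must not overlap. A tube is assigned to the range containing its f value. Anything outside both goes for full titration or intact mass.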